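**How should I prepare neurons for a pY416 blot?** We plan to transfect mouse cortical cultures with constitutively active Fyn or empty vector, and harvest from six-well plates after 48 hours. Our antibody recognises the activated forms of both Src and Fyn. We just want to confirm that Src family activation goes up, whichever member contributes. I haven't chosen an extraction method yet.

**Best answer.** People will query the antibody's cross-reactivity, but you only need a family-level answer.

I'd ask whether one reading would lump together parts that behave differently, since that makes an effect in one part look smaller. A fracture calculator does this when it treats all previous breaks alike and underrates patients who have had several. With Csk knockdown, activation near the neuronal membrane can barely register in lysate, probably because kinase elsewhere is unaffected.

That requires a confined response, though. Constitutively active Fyn raises pY416 across the cell, so the total rises too.

Make ordinary whole lysates with protease and phosphatase inhibitors. Load equal protein in the unsaturated range, and compare pY416 against the empty-vector cultures across independent preparations.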